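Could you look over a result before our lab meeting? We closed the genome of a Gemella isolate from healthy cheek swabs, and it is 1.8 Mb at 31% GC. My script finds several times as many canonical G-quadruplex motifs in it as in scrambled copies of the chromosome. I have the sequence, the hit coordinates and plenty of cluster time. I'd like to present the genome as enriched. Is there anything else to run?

Yes, change the distance over which you scramble. At 31% GC, your hits may sit in kilobase-long G-rich tracts where motifs come easily by chance. Scrambling the chromosome dilutes those tracts, and even a huge excess can result from that alone.

Cut the sequence into 1-kb blocks, shuffle each with its dinucleotides preserved, and join them back in order. Do this 1,000 times, searching both strands exactly as you did originally. If b copies tie or beat the real count, p is (b + 1)/1,001. Put that on your slide with the counts and log2((observed + 0.5)/(shuffled mean + 0.5)), next to a whole-chromosome dinucleotide shuffle.

Try 200-bp blocks as well, because 1 kb is only a working choice, but remember that short blocks can swallow true signal. Then plot the density of runs of three or more guanines out to 1 kb from the hits, omitting the hits themselves. Raised flanks expose the tracts.

Say "enriched" only if the 1-kb test supports it, and check that repeated copies aren't responsible.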